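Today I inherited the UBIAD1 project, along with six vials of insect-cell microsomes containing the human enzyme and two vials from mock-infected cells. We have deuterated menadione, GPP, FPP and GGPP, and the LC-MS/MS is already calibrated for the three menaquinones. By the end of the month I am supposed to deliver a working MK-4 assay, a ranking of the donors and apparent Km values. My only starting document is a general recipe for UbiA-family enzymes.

In these microsomes, the direction of the magnesium effect depends on the donor. MK-4 synthesis from GGPP is strongest without added Mg²⁺, while the GPP and FPP reactions strengthen up to 30 mM. Copying the family's usual supplement would weaken my main signal and skew my ranking toward shorter chains.

I will therefore begin with 100 mM Tris-HCl at pH 8.5 and 1 mM DTT, leaving out divalent metal. The DTT is essential, presumably because it reduces menadione. Each 1 mL reaction gets 5 µg microsomal protein, 100 nM deuterated menadione and 100 nM donor. After three hours at 37 °C, I will stop it with ethanol, add internal standard, extract into hexane and quantify.

The step that matters most is taking each donor separately through 0, 0.1, 1, 10 and 30 mM added MgCl₂. For GGPP, my fractional loss is 1 − (supplemented rate / unsupplemented rate). I need to measure its size, particularly at 1 mM and below. Only donors that benefit will get magnesium. I will then rank them twice, in one buffer and at their own optima, with the concentrations stated.

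Mock microsomes and tubes lacking DTT should give little product. Opposing GGPP and FPP curves would argue against simple enzyme damage. Microsomes carry some Mg²⁺ already, so I cannot claim metal independence without chelation and add-back, and chelator-washed material may need magnesium even for GGPP.

For kinetics, I will bracket roughly 30 nM menadione and 175 nM GGPP. The second Km is an extrapolated estimate, so my series must extend well beyond 100 nM.

Results elsewhere are mixed, and purified enzyme with abundant GGPP can favour added magnesium and neutral pH. I will verify the expected optimum of pH 8.5–9.0 here, then redo both pH and magnesium if I switch preparations or greatly raise the donor concentration.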